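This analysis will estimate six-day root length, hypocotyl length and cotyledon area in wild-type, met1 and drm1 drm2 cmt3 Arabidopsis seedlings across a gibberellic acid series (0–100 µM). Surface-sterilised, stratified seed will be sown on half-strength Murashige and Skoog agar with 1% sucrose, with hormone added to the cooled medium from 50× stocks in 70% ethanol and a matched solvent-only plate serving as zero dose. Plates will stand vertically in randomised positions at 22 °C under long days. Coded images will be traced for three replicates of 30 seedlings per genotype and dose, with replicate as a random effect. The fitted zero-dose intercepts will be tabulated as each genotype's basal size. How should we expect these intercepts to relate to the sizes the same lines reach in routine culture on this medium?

I start with what a seed on the zero-dose plate is sitting in. A 50× stock makes up 2% of the medium, so at 70% ethanol the agar contains 1.4% ethanol by volume, roughly 240 mM. That is fourteen times the 0.1% commonly used as a vehicle. Could it evaporate first? Some will leave during pouring and drying, but the medium is already cooled, and the plates then stay closed. Even losing half would leave more than 100 mM.

As the seed takes up water, ethanol crosses its membranes within minutes. Alcohol dehydrogenase turns some into acetaldehyde, but a tiny seedling cannot clear the reservoir beneath it. I would expect radicle emergence to be delayed, and the root then spends every hour pressed against the same agar, with division and elongation slowed. Cotyledon expansion should suffer too. On day six I am measuring a stressed seedling that is also developmentally younger. A few percent of inhibition would hardly matter, but at this concentration I expect a substantial loss.

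Does the matched solvent plate rescue this? It makes the hormone comparison fair within ethanol-containing medium, but the intercept still includes the whole solvent effect. I also cannot assume that the methylation mutants respond in proportion to wild type, and gibberellin could partly look effective by relieving delayed germination.

I therefore expect the intercepts to fall well below routine sizes for root length and cotyledon area. Hypocotyls may be shifted too, though I am less sure of the direction in light-grown seedlings on sucrose. I would use 1000× stocks, with 100 mM for the top dose, giving 0.07% ethanol on every treatment plate, and add solvent-free plates for each genotype while scoring germination time. If the design stays as written, the intercepts should be labelled as size in 1.4% ethanol, with basal size measured separately.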